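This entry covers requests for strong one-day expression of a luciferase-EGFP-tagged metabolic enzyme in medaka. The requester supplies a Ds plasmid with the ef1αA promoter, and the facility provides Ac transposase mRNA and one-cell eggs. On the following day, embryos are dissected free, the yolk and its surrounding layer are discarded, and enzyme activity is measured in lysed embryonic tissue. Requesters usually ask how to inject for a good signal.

1. Inject into the cytoplasm, as is standard for medaka. Material deposited in yolk reaches the embryo poorly.
2. Confirm what enters the assay tube, because that decides whether an exception applies. For one-day whole-egg lysates, yolk delivery of an ef1αA Ds plasmid with Ac mRNA gives roughly 3.5 times the activity, with somewhat lower survival. Neither β-actin plasmid nor mRNA shares that large gain, although all three are comparable in cytoplasm. Here only embryonic tissue is kept, so protein made outside it would be thrown away. Proceed with the standard site.
3. Turn each egg so that its cell faces the needle, and deliver your usual cytoplasmic volume of 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Alignment keeps the dose inside the cell.
4. Incubate at 28°C for one day and select eggs with fluorescence in the embryo itself, since that is the tissue being measured.
5. Dissect, lyse and assay alongside identically dissected uninjected embryos, which reveal the endogenous activity to subtract.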